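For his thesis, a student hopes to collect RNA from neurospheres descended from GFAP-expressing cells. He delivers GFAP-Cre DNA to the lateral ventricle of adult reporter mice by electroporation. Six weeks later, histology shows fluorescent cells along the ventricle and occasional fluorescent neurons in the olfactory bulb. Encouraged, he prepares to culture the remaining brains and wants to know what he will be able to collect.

**What will grow?**
He should get plenty of spheres, essentially all unlabeled. Fluorescent cells will form only transient clusters of 5-10 cells, because this route mainly reaches the ependymal layer regardless of the GFAP promoter.

**Why are the neurons insufficient reassurance?**
The electroporated population makes a few neurons in vivo without forming self-renewing spheres, so one ability does not establish the other.

**How can he get his samples?**
He should induce GFAP-CreERT2 reporter mice with tamoxifen, which also labels deeper astrocytes, then pick fluorescent spheres above a predetermined size and passage some to verify self-renewal.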